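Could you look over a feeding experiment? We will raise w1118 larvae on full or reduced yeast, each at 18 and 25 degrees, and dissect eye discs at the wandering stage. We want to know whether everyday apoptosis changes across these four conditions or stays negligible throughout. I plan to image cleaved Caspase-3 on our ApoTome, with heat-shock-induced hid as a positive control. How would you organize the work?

First, compare cleaved Dcp-1 with Caspase-3 in your normally fed controls. Caspase-3 can miss everyday death, so four blank groups could conceal a real difference. Dcp-1 can bring out a band just anterior to the furrow, though its edge has been seen rather than measured. Some labs find natural death there and others get barely any Dcp-1 signal, which makes your own pilot essential.

1. Stain sibling discs with Cell Signaling anti-cleaved Dcp-1 (Asp216) at 1:200 or anti-cleaved Caspase-3 (D175) at 1:500. Keep them apart, because an anti-rabbit secondary would recognize both.

2. Run your hid control with each. Bright staining tells you that the procedure worked, but leaves baseline sensitivity open.

3. Collect optical sections with identical illumination and exposure, then make maximum projections. Draw around the tissue anterior to the furrow and calculate the share of that area that is Dcp-1-positive.

4. Use one threshold throughout. Make sure it picks up the cells you can see and gives a higher fraction when hid induces death in that region.

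5. Compare optix-GAL4 driving reaper/hid/grim RNAi with the driver alone. Baseline signal that relies on those genes should all but disappear.

Why would two apoptosis antibodies give different pictures? Nobody knows yet. One guess is that Caspase-3 activation passes more quickly than Dcp-1 activation. Another is that the Caspase-3 antibody is simply weaker at the dilution used. You can choose a marker without resolving this.

If both are blank while hid discs stain, say that these markers detected little apoptosis, and try TUNEL before calling it negligible. If Dcp-1 alone shows the band and the knockdown confirms it, compare all four rearing conditions using Dcp-1.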